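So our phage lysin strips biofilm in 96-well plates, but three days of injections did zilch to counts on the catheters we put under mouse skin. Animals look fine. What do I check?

My best bet is that too little active lysin reaches the biofilm. Many lysins clear within an hour or so, and a subcutaneous catheter has no flow and can plug with tissue and immune cells. I'd check these in order:

- Test delivery by soaking infected explants from untreated mice, slit open, in lysin or buffer for two to four hours, then sonicating and plating. Good killing points to exposure, so try dosing into the pocket or lumen, or dosing more often. If you implant intact tubes, also try splitting them lengthwise before inoculation and placing them lumen down against the tissue. This can improve antibiotic access but is less certain for a lysin, so compare with intact pieces.
- Host conditions may blunt the enzyme. Run the same soak in 50% mouse serum at 37°C. If it only works in buffer, you need a higher local concentration or a more serum-tolerant lysin.
- The plate result may flatter it. Crystal violet measures attached biomass, so repeat with CFU counts from both biofilm and supernatant. If plate biofilms die but explants survive even in buffer, suspect the tougher, fibrin-coated biofilm and try treating earlier.
- The dosing stock may have lost activity. Compare leftovers with a fresh aliquot in a turbidity assay, and keep single-use aliquots.

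Survivors can also regrow between doses, so harvest one group a few hours after the last injection. Rinse explants before sonicating so that carryover doesn't fake a kill. If local dosing still fails, combine the lysin with a suitable antibiotic and include an antibiotic-only arm.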